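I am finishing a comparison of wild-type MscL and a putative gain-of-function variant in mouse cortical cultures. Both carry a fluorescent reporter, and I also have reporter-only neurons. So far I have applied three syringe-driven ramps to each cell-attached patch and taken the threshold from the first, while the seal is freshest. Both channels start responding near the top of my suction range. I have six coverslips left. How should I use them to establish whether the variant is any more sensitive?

Use them to stimulate each patch for longer, because your present protocol could conceal a large difference. Early ramps often give partial responses, which look like bursts of small events and have similar thresholds across variants. With repetition, these often give way to full responses, which are bigger, quieter and end sharply on release. A sensitized channel may then open at little more than half the suction. The cytoskeleton probably resists stretch at first.

1. Use matched 6–10 MΩ pipettes. On a pilot coverslip, fix the ramp speed, rest period and cycle limit. Ten cycles is a sensible starting point, though the best number is unknown.
2. Take each ramp to about 150 mmHg, carrying on through any flickers. Release, wait for recovery, and repeat until you have several full responses or reach your limit.
3. Have a colleague label sweeps as partial or full without seeing construct or pressure. Discard any that fail to return to baseline. Include your old second and third ramps in this review.
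4. Take the pressure at the first evoked current or clear change in slope as the threshold.
5. Average the two classes separately for each patch. **Test the mutation on full responses only**, counting each neuron once. Pooling would dilute the effect.
6. Report the partial thresholds, cycles to conversion and fraction of patches that never convert. Those patches contribute no full threshold.

Put the reporter-only neurons through identical cycles, which should produce no comparable current. Plot threshold against cycle number to see whether the full responses settle.

Finally, record some excised patches, which have less cytoskeletal support and should agree with the full thresholds. This check matters because the supporting evidence is narrow, and thresholds close to the suction ceiling can look alike simply because the range runs out.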